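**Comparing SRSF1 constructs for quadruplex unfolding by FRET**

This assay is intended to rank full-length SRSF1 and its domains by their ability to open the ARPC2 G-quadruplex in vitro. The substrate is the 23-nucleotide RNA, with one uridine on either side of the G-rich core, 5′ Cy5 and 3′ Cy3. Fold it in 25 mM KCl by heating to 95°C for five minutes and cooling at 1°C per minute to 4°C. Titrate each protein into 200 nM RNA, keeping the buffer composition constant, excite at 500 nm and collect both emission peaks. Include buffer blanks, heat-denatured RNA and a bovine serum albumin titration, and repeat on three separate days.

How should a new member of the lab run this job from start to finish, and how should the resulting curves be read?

I first wonder whether the dyes change the fold. They may shift its stability, but they sit beyond uridine spacers, and RNA quadruplexes in potassium are very stable. Preventing folding is unlikely, and every construct meets the same substrate.

Could binding mimic opening? Nearby protein can brighten Cy3, but real separation should also lower Cy5 emission, so I would inspect both peaks. My unfolded reference needs care too, since heated RNA refolds on cooling. I would read it hot, allowing for the dyes' temperature dependence.

I would therefore run it as planned. Fold the RNA, protect it from light and RNases, and mix 200 nM with each protein dilution in matched buffer. Wait for a steady signal, excite at 500 nm, subtract blanks and record Cy3 near 565 nm and Cy5 near 670 nm. Plot Cy5/(Cy3 + Cy5) against protein concentration for each of the three days. Falling Cy5 with rising Cy3, moving towards the denatured reference while albumin stays flat, indicates opening. Rank constructs by the size of the fall and the concentration needed, remembering that midpoints near the RNA concentration are not dissociation constants and that a flat curve does not exclude binding.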